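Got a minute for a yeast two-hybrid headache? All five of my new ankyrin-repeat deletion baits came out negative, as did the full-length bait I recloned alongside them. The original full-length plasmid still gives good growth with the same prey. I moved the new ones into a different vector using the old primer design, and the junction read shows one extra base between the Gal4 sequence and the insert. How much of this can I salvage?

Probably all the clones can be rescued, but the negatives tell you nothing. The extra base shifts the insert out of frame with Gal4, which explains why the recloned full-length bait failed too.

- Confirm the frame from Gal4 through the junction in all six, checking the chromatograms.
- Remove the base by site-directed mutagenesis, then resequence. One primer pair may fix every construct sharing that junction.
- Alternatively, reamplify with corrected forward primers, or move the inserts into the original vector, whose frame suits your design.

Test the repaired full-length bait beside the original, and check each bait against empty prey vector for autoactivation. Blot for Gal4 fusions before trusting any negative, since ankyrin deletions can destabilise the fold. If the repaired full-length still fails, return to the original vector.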